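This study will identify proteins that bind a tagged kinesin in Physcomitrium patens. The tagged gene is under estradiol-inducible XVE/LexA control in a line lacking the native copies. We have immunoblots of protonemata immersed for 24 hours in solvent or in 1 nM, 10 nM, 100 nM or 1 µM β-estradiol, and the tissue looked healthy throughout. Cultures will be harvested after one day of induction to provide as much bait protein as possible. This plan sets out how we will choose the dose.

The existing tenfold series is adequate for choosing the dose.

Such spacing causes trouble when an inducible rescue is used to rank developmental processes by the activity they need. In moss, the whole passage from null to nearly normal growth can lie below 1 nM, with twofold steps separating states, so that question calls for close doses between 0.02 and 1 nM. Our cultures serve only to supply the largest amount of bait. No conclusion depends on an intermediate state, and we will add no low doses.

We will analyse the blots as follows.

1. Quantify the tagged band on unsaturated exposures, subtract the local background and divide by total protein in the lane.
2. Compare these values across doses, including 1 µM, because some lines need that much for maximal induction.
3. Select the dose giving the most intact protein, taking the lower one if two are indistinguishable.
4. Confirm the yield in an independent culture before scaling up.

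Untagged tissue given the same estradiol treatment will serve as the purification control.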